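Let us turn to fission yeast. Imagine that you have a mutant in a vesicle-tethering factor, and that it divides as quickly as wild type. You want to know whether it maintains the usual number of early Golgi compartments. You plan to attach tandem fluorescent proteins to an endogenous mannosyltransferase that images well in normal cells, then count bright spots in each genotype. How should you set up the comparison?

Tag your candidate and a locus known to tolerate tagging, in both genotypes at once, before you commit to that marker. If the control fails too, fix the transformation. If only the candidate fails, and only in the mutant, try another marker or tag, and do not say lethal without dissecting tetrads.

Why bother, when the cells grow well? Budding yeast lacking Ecm9 also grow normally, yet Anp1 and Mnn9 are hard to tag with 3×mCherry there. Even untagged, both are reduced in purified Golgi. That evidence is limited to failed constructions and one purification approach, and whether your fission yeast mutant behaves similarly is something you must check.

Now suppose you get your strain. You still have to compare total and punctate fluorescence between genotypes, because a faint or scattered marker can make a compartment drop out of your count. A second mannosyltransferase won't settle matters, since such enzymes can decline together. Claim a structural change only with support from a second early Golgi marker that is not a glycosyltransferase.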